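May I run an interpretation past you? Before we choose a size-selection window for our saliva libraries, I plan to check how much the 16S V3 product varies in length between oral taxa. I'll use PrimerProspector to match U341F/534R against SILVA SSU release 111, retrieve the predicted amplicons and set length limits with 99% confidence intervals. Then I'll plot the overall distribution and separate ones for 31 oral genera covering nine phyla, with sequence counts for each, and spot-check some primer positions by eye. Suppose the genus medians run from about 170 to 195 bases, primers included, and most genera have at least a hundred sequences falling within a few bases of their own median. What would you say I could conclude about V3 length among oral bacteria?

Predicting amplicons this way relies on reference sequences that span both primer sites and reasonably represent your organisms. Oral bacteria meet those conditions well: they are heavily sequenced, and V3 lies well inside most 16S records.

SILVA 111 is old, and its genera include non-oral members, so rare oral lineages could be missed. That might extend the tails, but it would hardly move medians across 31 genera. Misplaced primer matches or sequencing errors could also give odd lengths, but they would not plausibly produce tight, genus-specific clusters of a hundred or more sequences, and your spot checks address this. A spread of 25 bases also fits the known variation in the V3 stem-loops.

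You can conclude that V3 length really does differ among oral bacteria, with typical products of about 170 to 195 bases and much less variation within most genera than between them. A narrow cut around one peak could therefore bias community composition. Cover the whole range with a margin, roughly 160 to 205 bases plus your adapters and barcodes, checking that this includes the central 99% of individual sequence lengths.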